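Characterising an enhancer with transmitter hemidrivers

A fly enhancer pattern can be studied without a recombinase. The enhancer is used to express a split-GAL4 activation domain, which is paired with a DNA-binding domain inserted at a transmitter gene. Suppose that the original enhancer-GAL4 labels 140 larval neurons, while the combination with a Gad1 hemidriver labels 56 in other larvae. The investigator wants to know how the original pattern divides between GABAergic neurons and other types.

Reporting 40% GABAergic, or 84 remaining neurons, assumes that all 56 belong to the original pattern. Different transgenes can label additional cells, inflating the fraction and shrinking the remainder. If matched counts for the three major transmitter combinations sum to more than the parent, suspect overlap or outside labelling, although agreement does not prove nesting.

Measure composition by staining the original genotype for GABA and dividing double-positive cells by all reporter-positive cells in each larva. Without that measurement, give only the separate counts, each with its genotype, spread and sample size.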